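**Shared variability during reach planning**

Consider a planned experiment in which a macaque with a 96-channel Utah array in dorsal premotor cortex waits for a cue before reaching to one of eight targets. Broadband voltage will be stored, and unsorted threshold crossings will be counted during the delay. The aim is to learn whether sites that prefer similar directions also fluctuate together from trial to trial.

The customary approach thresholds each electrode separately, which assumes, without checking, that separate electrodes report separate events. On Utah arrays in macaque V1, many crossings detected from unwhitened voltages coincide within ±0.5 ms across hundreds of micrometres, and count correlations are broadly higher than after whitening. Shared background voltage is a likely cause, although crosstalk could also contribute. Whitening across channels before detection largely removes those coincidences and preserves rates and waveforms on most channels.

Whether premotor recordings behave alike is unsettled, so use the following procedure as a starting point.

1. High-pass the voltages at 300 Hz with a third-order Butterworth filter, run forward and backward. Subtract the across-channel median to obtain X, arranged as channels by samples. Do not assume this subtraction is sufficient.
2. Decompose the channel covariance as C = EΛEᵀ. Form the whitening matrix W = EΛ^(−1/2)Eᵀ, regularizing eigenvalues near zero.
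3. Mark 3σ crossings in WX. Estimate C again from X with those events omitted, rebuild W, and apply it to all of X.
4. Detect crossings at 6σ of the whitened background, and align each to its local minimum.
5. Discard deflections beyond 20σ. When two minima lie within 0.2 ms, retain the lower.

To check whether the premotor array is affected, count each pair's ±0.5 ms coincidences in ordinary crossings, then recount after jittering the times by a few milliseconds. Against a partner firing at 30 spikes/s, about 3% of a channel's crossings coincide by chance. If pairs are already at chance, ordinary detection is unlikely to have this problem. If there is an excess, inspect the reference, ground and affected channels, confirm that whitening reduces it, and compute the delay-period correlations from the whitened data.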